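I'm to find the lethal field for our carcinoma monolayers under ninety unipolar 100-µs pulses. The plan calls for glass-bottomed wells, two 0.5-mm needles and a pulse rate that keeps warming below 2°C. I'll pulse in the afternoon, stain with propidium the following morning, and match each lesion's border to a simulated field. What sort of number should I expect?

Heat is the obvious worry, but two degrees won't kill these cells. I'm less comfortable with the long unwatched stretch between the injury and the measurement. Anything that recovers during such a gap looks less disturbed than it was. In simulated digestion of some oily drug formulations, drug in the watery phase plunges within minutes and then partly returns, so the final sample understates the fall.

My equivalent would be a lesion closing overnight, probably because dead cells lift off and survivors fill the space. The field goes roughly as 1/r, so a radius slipping from 0.5 to 0.4 mm would raise my threshold by about 25%. I'd call the cells tougher than they are.

Separately, pulses this long can cover a thin cathode with insulating gas, which could shift local fields either way. So I expect a number that may be high, by an amount I couldn't correct.

I'll use a 1.2-mm cathode, centred 2.2 mm from the 0.5-mm anode, repeat any run that bubbles, and measure from the anode's centre, perpendicular to the line joining the needles. I'll stain at 2–4 hours. Since other labs' results are mixed, I'll also stain separate wells out to 24 hours and keep the time giving the largest lesion after resealing.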